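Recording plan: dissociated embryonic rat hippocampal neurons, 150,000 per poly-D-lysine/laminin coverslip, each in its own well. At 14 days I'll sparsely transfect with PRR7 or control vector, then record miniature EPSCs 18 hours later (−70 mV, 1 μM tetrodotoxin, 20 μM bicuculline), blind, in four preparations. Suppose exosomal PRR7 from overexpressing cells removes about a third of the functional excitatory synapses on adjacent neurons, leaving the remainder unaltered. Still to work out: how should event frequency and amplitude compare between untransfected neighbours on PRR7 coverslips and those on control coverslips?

Picture an untransfected neuron beside a PRR7-expressing cell. It meets the same transfection reagent as its control counterpart, then receives exosomes over the following hours and loses a third of its excitatory inputs. Its counterpart sits in a separate well and receives none of that extra PRR7. Open medium may expose the neuron more than tissue would, but that limits extrapolation to the brain and leaves your comparison between coverslips intact.

Next you lift it into the recording bath, where free exosomes wash away. Could it recover before you measure it? It would need to rebuild a substantial share of its lost synapses within tens of minutes, whereas net recovery should take hours or longer. Tetrodotoxin silences its spikes, but appreciable synaptic scaling also takes hours, so a coverslip recorded within about an hour should still reflect its state in the incubator.

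Once clamped at −70 mV, the neuron receives spontaneous release from two thirds as many synapses, each behaving as before. You should therefore see miniature EPSC frequency about a third lower in neighbours on PRR7 coverslips, with amplitude unchanged. For illustration, 3 Hz in controls would become roughly 2 Hz, with longer intervals between events and overlapping amplitude distributions.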